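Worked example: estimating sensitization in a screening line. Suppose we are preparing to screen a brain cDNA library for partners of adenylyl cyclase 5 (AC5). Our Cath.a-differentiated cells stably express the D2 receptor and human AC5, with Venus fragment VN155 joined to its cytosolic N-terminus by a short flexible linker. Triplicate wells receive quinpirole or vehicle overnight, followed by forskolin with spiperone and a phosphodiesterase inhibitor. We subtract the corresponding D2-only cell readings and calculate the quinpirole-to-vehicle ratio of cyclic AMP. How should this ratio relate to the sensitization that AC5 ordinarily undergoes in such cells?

Prolonged D2 activation inhibits AC5 through Gi/o while inducing an adaptation that leaves the enzyme more responsive. Spiperone ends the inhibition, forskolin reveals the increased responsiveness, and the phosphodiesterase inhibitor lets cyclic AMP accumulation track synthesis.

Our enzyme carries a Venus fragment, and since the AC5 N-terminus binds regulators, including G protein subunits, we should consider whether the tag alters this process. It would have to obstruct a necessary contact or misdirect the enzyme. Here the whole N-terminus is retained, and the fragment hangs by a flexible linker from the end of a long cytosolic region. Forskolin, Gαs and Gαi act at the catalytic domains, which are untouched. A modest effect on expression or catalytic output would apply to quinpirole and vehicle wells alike and cancel in the ratio. The tag is therefore unlikely to matter.

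Subtracting the matching D2-only readings approximately removes the contribution of native cyclases, including their own sensitization. With invented numbers, suppose that the AC5 line gives 340 units after quinpirole and 120 after vehicle, while D2-only cells give 40 and 20. The ratio is (340 − 40)/(120 − 20), or 3.

The ratio should thus be well above one and approximately equal to the sensitization of untagged AC5 in these cells under the same treatment.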